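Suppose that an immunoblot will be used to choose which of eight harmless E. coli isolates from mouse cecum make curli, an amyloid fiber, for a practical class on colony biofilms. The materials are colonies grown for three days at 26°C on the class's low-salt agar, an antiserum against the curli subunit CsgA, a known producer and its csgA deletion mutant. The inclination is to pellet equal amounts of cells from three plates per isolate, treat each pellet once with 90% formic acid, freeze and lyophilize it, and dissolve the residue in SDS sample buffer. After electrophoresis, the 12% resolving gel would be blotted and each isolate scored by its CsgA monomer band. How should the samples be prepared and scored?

Assembled curli resist boiling in SDS, so untreated fibers would stay in the well and a strong producer could look negative. Concentrated formic acid dissociates them into CsgA, and our preparation includes that step. The question is whether one treatment is enough for wild isolates, some of which may embed their fibers in cellulose. Some material could remain aggregated and miss the resolving gel, but formic acid is a small molecule that readily penetrates a hydrated matrix, and CsgA is abundant in producing colonies. Partial recovery would weaken a band without being likely to erase it, and we only need presence or absence.

Might the acid itself spoil the blot? Prolonged exposure can modify or cleave proteins, and leftover acid can disturb electrophoresis. However, freezing slows those reactions, and lyophilization removes the volatile acid before we add buffer. The released monomer runs at roughly 15 to 17 kDa, within reach of a 12% gel, and the known producer will show whether it survived preparation and transferred.

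Recognition could also mislead us. CsgA is well conserved within E. coli, and an antiserum recognizes several epitopes, so a few substitutions should not hide a producer. The deletion mutant shows whether an unrelated protein reacts at that position. Unassembled CsgA could in principle give a band without fibers, but it tends to be degraded inside cells or diffuse into the agar after secretion, so a clear signal in the pellet is good evidence of curli.

Finally, expression depends on growth conditions. Three days at 26°C on low-salt agar favors curli, and an isolate that stays silent on the class's own medium would be unsuitable anyway. Sampling three plates guards against one odd culture.

The samples should be prepared as proposed, and we can score isolates as positive when they show a monomer band matching the producer's and absent from the mutant. I am confident this is adequate for choosing the class strains.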